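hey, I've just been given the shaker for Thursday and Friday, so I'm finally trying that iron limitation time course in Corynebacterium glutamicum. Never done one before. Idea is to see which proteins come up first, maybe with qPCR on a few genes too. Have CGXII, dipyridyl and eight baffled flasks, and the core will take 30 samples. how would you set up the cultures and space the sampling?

I'd grow three independent cultures to early exponential phase, then split each into a dipyridyl flask and a solvent control. Six flasks at five time points gives you 30 samples.

1. Streak a plate by Monday or Tuesday. On Thursday morning, start three colonies in BHI, then wash and transfer into CGXII with 2% glucose for the night. Grow at 30 °C, around 120 to 200 rpm depending on the shaker. Inoculate lightly enough that they're still exponential on Friday. A dense overnight may run short of iron and make your target proteins, which would persist through the two doublings before treatment and could mask induction.

2. Use Thursday to find your dose, with a spare CGXII culture inoculated heavily from the plate. Try 0, 150, 300 and 600 µM dipyridyl from a 100 mM ethanol stock, and pick the lowest that clearly slows growth. Standard CGXII has about 36 µM iron, and each iron binds three dipyridyls, so low doses may do little. Keep the protocatechuate constant, since it also binds iron.

3. On Friday, inoculate three 120 mL cultures at OD600 about 1, or two matched 60 mL cultures per replicate if your flasks are 500 mL. At OD 3 to 4, roughly four hours later, split if needed and treat, staggering the pairs by five minutes.

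4. Take protein samples just before addition and at 30, 60, 120 and 240 minutes, recording OD each time. Spin 5 mL cold, wash once in cold PBS and freeze. Tell the core these cells need bead beating.

5. Take 1 mL into RNA stabilizer at 0, 5, 15, 30 and 60 minutes. Good qPCR targets are ripA and a DtxR-regulated siderophore uptake gene, which should rise, and acn, which should fall. Check two reference genes for stability.

The qPCR will resolve the order of induction best, because proteins that start scarce show a fold change sooner than abundant ones, even when switched on together. Run it before submitting the pellets, so you know the treatment worked before paying for MS.

If dipyridyl barely affects Thursday's test, wash Friday's cells into CGXII without added iron, with controls washed into complete medium. Sample later, out to about eight hours, since stored iron delays the response.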